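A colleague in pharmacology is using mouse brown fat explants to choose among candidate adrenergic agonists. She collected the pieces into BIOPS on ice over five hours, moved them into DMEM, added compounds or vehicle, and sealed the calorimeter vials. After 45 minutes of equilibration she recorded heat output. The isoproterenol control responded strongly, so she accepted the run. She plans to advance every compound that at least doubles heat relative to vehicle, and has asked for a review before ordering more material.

The hours on ice affect the vehicle value by which every result is divided. Chilled brown fat can produce about half its normal basal heat, and neither BIOPS nor 45 minutes of rewarming can be relied on to prevent that. Absolute output with isoproterenol is largely preserved, so her positive control would pass with a depressed baseline. A candidate could clear her twofold threshold simply because the denominator fell.

She should not apply a correction factor, since the loss may vary with waiting time and her candidates may not behave like isoproterenol. She should repeat the run without cooling. Mouse brown fat, like inguinal fat, can spend up to six hours in warm nutrient medium with no detectable fall in basal heat.

1. Collect pieces of roughly 4–22 mg directly into prewarmed high-glucose DMEM supplemented with 1% bovine serum albumin, HEPES and stabilized glutamine. Maintain 37 °C and observe the six-hour limit.
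2. Distribute early and late pieces evenly among vehicle, isoproterenol and the candidates.
3. Harvest additional comparable tissue just before loading, to serve as fresh vehicle controls.
4. Weigh every explant and make each vial up to the same total with assay DMEM, so that oxygen supply is similar. Taking tissue as 1 mg/µL, a 200 µL fill with a 12 mg explant requires 188 µL.
5. Dose immediately before sealing, include vials of medium alone, and leave about 45 minutes for equilibration.
6. Calculate blank-corrected heat per gram over a single window preceding any flattening of the cumulative curves. Report absolute vehicle and treated values beside each fold change.

Her acceptance rule also needs to change. She should divide basal output from the longest-held vehicle pieces by that of the fresh ones and examine the ratio's confidence interval. Warm holding has only limited evidence behind it, so a small loss is still possible. Once that interval rules out a loss large enough to change her choices, she can apply the threshold and place the order.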